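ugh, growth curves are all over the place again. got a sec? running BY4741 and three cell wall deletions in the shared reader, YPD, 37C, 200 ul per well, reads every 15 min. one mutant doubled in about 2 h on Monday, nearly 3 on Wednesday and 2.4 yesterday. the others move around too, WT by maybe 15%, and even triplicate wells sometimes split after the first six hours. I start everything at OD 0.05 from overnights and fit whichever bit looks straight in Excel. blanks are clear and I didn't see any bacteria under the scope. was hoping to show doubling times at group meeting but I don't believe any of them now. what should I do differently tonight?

My best bet is that hand-picking the fit is magnifying real variation from settling and 37C, which stresses many wall mutants. Tonight, run at 30C unless heat sensitivity is the point, and check that nobody has changed the shaking settings. If you need 37C, check medium-filled central and outer wells with a calibrated probe, aiming for ±0.2C, since one degree can sharply change a heat-sensitive mutant's growth.

Dilute the overnights to OD 0.15 and give them about four hours to recover, since culture age affects regrowth. Vortex well, check for clumps, then make one OD 0.05 mix per strain and split it into scattered inner wells. Use 150 ul with continuous shaking for better mixing, fill the outer wells with medium against evaporation, and prewarm the lid to limit fogging.

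Subtract the blank and fit ln(OD) against hours over one fixed OD window covering about two early doublings, starting clearly above noise. Doubling time is 0.693 divided by the slope. Try this on your three old runs first, as it may rescue them. Map the odd wells too: trouble at the edges suggests evaporation or temperature, while jagged traces suggest clumping or condensation.

If only the mutants stay erratic, try 1 M sorbitol, where improvement points to lysis. If WT wells still split, use shaken flasks. For group meeting, show each day's doubling time relative to that day's WT and call it preliminary, keeping the temperatures separate.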